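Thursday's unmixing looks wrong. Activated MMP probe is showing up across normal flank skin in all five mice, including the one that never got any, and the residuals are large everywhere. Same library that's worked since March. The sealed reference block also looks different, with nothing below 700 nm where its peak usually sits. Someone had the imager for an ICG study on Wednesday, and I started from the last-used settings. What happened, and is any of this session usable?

Most likely you inherited Wednesday's ICG filter settings. A sealed block can't change with the biology, and losing everything below 700 nm points to a long-pass emission filter or a scan range that starts too far into the red. The excitation was probably changed too. Your library then no longer matches the data, so the software forces skin autofluorescence into the probe channel, even in the uninjected mouse, and leaves large residuals.

Compare Thursday's file metadata with a good session, checking excitation, emission filter, wavelength range, step size, exposure and binning. Then restore the old settings and image the block. If its peak returns at the usual intensity, you have your answer and the library is fine. If it doesn't, look for a manually swapped filter or stuck wheel, and ask the facility to check the light path.

What you can salvage depends on what was collected. If excitation was right and the scan caught a good part of your dye's emission, try a library made under Thursday's settings, using the uninjected mouse for autofluorescence and a tube of activated probe for the dye. Simply trimming the old library works only if the scan range was the sole change. Trust the result only if residuals fall and a second uninjected mouse reads near zero, and even then keep it to comparisons within that session. If ICG excitation was used, a dye emitting around 700 nm or below was barely excited, and only the white-light pictures are worth keeping.

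I'd reimage the mice as soon as you can, since cleaved MMP probes often persist for a day or more, and record it as a later time point. Otherwise, redose after clearance. Save a named protocol, and image the block before injecting anything in future.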